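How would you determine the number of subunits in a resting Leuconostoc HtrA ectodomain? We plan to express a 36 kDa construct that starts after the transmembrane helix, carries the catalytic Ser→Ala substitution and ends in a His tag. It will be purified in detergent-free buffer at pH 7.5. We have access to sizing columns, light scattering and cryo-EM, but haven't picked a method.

With a membrane protease, people usually fret about micelles adding to the mass, but your construct has neither an anchor nor detergent.

What catches my eye is that all three methods would examine an engineered version and credit its behaviour to the natural protein. A residue changed to stop catalysis can have consequences well beyond the active site. Methods that share that sample can then agree with one another and all mislead you.

For HtrA, the known error is an overcount. The Ser→Ala form of a monomeric ectodomain can purify mainly as a hexamer, orderly enough to give a persuasive cryo-EM structure. Microscopy would reinforce the mistake because it largely misses 36 kDa monomers. This behaviour is documented for only one enzyme, so yours needs checking. Its cause is also undetermined, which means that stripping away possible ligands cannot replace the check.

Put the serine back and make that protein your primary sample, with the otherwise identical mutant alongside. Inactivation isn't necessarily needed to purify a Gram-positive ectodomain. Use native nickel affinity and size exclusion, keep every peak, and confirm that the wild type is full length and cleaves β-casein at 37°C, with both at 10 µM. Run each construct on a calibrated column at 10, 50 and 200 µM, and vary the pH from about 6 to 9. Don't count on a trimer: an apparent mass around 1.2 times the sequence mass fits a flexible monomer. Settle uncertain peaks by light scattering, and report the substrate-free wild type's value as the resting state.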